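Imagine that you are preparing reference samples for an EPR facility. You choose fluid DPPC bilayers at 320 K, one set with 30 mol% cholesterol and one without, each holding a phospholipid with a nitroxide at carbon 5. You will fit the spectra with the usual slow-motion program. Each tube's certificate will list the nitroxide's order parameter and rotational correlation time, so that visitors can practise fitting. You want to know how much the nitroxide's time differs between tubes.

These spectra arise because the nitroxide's magnetic interactions depend on its orientation in the field. As it turns, those interactions are partly averaged, so the line shape records how widely and how quickly the label moves.

Now, when would that get us into trouble? It would if we handed the label's slowdown to the lipids around it. In simulated fluid DPPC, cholesterol slows this label by about a factor of two, while the host's carbon 5 becomes far more ordered with scarcely any change in effective time. Results differ from lab to lab, so for a claim about the host you would check your own bilayer. You would simulate it with and without cholesterol, and fit order and time separately for matched probe and host axes.

But look at what goes on our certificate. It lists the nitroxide's order and the nitroxide's time. Whatever makes the label slow down, the label is the very thing we are describing. So fit both spectra as usual, take the ratio of the times, and write the certificates.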